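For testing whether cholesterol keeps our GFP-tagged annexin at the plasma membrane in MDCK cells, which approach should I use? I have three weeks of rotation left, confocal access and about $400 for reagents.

Use methyl-beta-cyclodextrin with cholesterol add-back, which is quick and should fit your budget.

1. Image subconfluent cells live, add 5 to 10 mM cyclodextrin in serum-free medium at 37°C, and follow for 30 to 60 minutes alongside untreated cells.
2. Wash, then rescue with cholesterol-loaded cyclodextrin, at roughly 0.2 to 0.4 mM cholesterol, for an hour.
3. Confirm depletion with filipin in parallel fixed wells, if you have UV or 405 nm excitation.
4. Compare membrane-to-cytosol intensity across three independent experiments. Loss followed by rescue supports cholesterol dependence. Before calling it specific to annexin, borrow a membrane-anchored GFP, such as GFP-CAAX, and treat it identically. If that leaves the surface too, suspect a general membrane disturbance.

Keep calcium constant and exclude propidium iodide-positive cells, because calcium leaking in recruits annexins to membranes. If the cells round up, drop to 2 to 5 mM. Overnight statin in delipidated serum is gentler, but also affects prenylation.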